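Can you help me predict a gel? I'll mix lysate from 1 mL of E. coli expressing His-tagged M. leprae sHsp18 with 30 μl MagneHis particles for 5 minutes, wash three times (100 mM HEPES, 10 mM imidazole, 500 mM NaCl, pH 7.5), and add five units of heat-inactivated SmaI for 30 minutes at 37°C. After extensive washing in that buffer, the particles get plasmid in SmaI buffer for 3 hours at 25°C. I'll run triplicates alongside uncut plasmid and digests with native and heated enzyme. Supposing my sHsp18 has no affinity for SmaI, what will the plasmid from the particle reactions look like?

For the plasmid to be cut, an active nuclease must remain on the particles through the washes. If sHsp18 has no affinity for SmaI, the intended route is closed, leaving only incidental carryover.

One possibility is that SmaI sticks directly to the nickel particles. Five fully active units over three hours could nominally digest up to about 15 μg of DNA, so retention of roughly 1% of the original activity might give a visible cut band from 1 μg of plasmid. However, this enzyme has been heat-inactivated, and ordinary SmaI has no His tag. The 500 mM NaCl suppresses electrostatic adsorption, the imidazole discourages weak nickel binding, and extensive washing removes free enzyme. Some denatured protein could stick hydrophobically, but it would then have to refold into an active dimer. Even with rough, generous allowances of 5% active and 1% retained, only 0.0025 units would remain, enough for a faint trace at most. The heated-enzyme lane will show whether appreciable activity survived.

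A second possibility is carryover of E. coli nucleases, particularly endonuclease I if the host is endA-positive. These could work in the magnesium-containing SmaI buffer, but they too must survive two rounds of high-salt washing. A little nicking is plausible, while extensive degradation is unlikely. Such activity would show as extra open-circular DNA or a smear, which is distinguishable from a clean SmaI digest.

The plasmid from all three particle reactions should therefore look essentially uncut: mainly supercoiled, with the usual slower open-circular band, perhaps slightly stronger. It should resemble the uncut and heated-enzyme controls, and only the native SmaI lane should show full conversion to the linear band or expected fragments.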